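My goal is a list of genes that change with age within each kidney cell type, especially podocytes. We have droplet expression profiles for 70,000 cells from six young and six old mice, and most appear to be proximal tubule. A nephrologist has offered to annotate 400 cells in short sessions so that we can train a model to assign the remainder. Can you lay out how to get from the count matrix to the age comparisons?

Your gene lists depend on which 400 cells get annotated. If tubule cells are assigned to the podocyte group more often at one age, their transcripts can look like an aging response.

Spend the sessions on the cells the model is least sure about. It is tempting to dodge doublets by settling near the 75th percentile of uncertainty, but in cleaned data this typically gives poorer classification than even a random draw. A random draw, in turn, would spend most of your budget on proximal tubule.

1. Filter poor-quality cells and doublets before choosing anything. The advice here assumes reasonably clean data and dependable annotation.
2. Normalize the counts and reduce them to roughly 20 principal components.
3. Assemble about 20 initial cells by rotating through the expected kidney types, each time picking the unused cell with the highest average expression of that type's markers. Get these annotated.
4. Train a random forest and convert each remaining cell's class probabilities into entropy, H = −Σ p log₂ p.
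5. Ask the nephrologist to annotate the ten highest-entropy cells, then retrain and rescore. Continue to 400. Let him reject apparent artifacts one by one, while you keep drawing from the top.
6. Watch which types accumulate. If parietal epithelial cells never appear, for example, look for them by marker, since the model could be confidently calling them something similar.
7. Classify all cells and inspect the markers of each predicted type in both age groups.
8. Sum raw counts by mouse and cell type. Compare ages within each type using edgeR or DESeq2, treating mice as replicates and controlling the false discovery rate. Flag types with too few cells per mouse.

No selection rule wins on every dataset. To gauge the benefit beforehand, replay steps 3 to 5 on an annotated kidney reference, alongside random selection with equally many labels. Compare balanced accuracy on held-out cells across about ten splits.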